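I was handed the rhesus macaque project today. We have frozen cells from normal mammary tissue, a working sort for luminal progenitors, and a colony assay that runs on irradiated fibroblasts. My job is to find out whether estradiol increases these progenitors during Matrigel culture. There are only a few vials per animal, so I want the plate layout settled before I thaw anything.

My instinct is to protect scarce cells by putting fibroblasts in the gels too. But what would that do to my control? Feeders alone can push human progenitor frequency to nearly double, so estradiol's own doubling scarcely shows. I need progenitors by themselves, crowded enough to persist.

That reasoning rests on sparse human evidence, partly confounded by density, and not every lab sees the same thing. I will first pilot macaque survival, then duplicate my treatments with 200,000 feeders per well at unchanged epithelial numbers.

I will start by measuring input frequency, meaning colonies over epithelial cells plated. Each well of a 96-well plate gets 50 µL of phenol red-free, growth factor-reduced Matrigel and, once that sets, 50,000 progenitors. Week one is in phenol red-free SF7 plus 100 µg/mL bovine pituitary extract. Week two omits the extract and has four arms: ethanol, 10 nM estradiol, estradiol with 500 nM fulvestrant, and fulvestrant only. I will feed every two or three days, which is just a reasonable guess.

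Then I dissociate everything and run matching colony assays, this time on feeders. Frequency is not yield, so I also need final frequency times recovered cells, divided by the product of input frequency and seeded cells.

What would worry me? Ethanol wells climbing well past input would suggest another stimulus. Fulvestrant ought to cancel the hormone's gain, and an undershoot could mean estrogen in the Matrigel or poor viability, which I will check.

Finally, spare established gels get 48 hours in phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or ethanol. I will read PGR, GREB1, H19 and ESR1 together, adding treatment day seven if cells allow. Human PGR generally responds, but I will not abandon a culture merely over unmoved PGR and TFF1.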